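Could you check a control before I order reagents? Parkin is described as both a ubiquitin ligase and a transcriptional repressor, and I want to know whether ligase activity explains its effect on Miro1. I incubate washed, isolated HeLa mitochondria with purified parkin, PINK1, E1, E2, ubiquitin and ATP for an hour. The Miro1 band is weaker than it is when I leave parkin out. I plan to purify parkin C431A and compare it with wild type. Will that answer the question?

Go ahead with C431A, which is the right control for this reaction.

A catalytic-cysteine mutant becomes ambiguous when the target is being made from a gene that parkin can repress. The mutation may disable repression along with ubiquitin transfer, so a recovered band can be wrongly credited to lost degradation. In that setting, you would keep the enzyme intact and move it away from DNA with a nuclear export signal. Your tubes contain washed mitochondria and purified proteins. Miro1 is encoded in the nucleus, and none is being made during the incubation, so repression cannot contribute.

1. Purify wild type and C431A by the same procedure, with the same tag arrangement. Check that both are soluble and use equal concentrations.

2. Divide one mitochondrial preparation among reactions with no parkin, wild type and C431A. Add a wild-type reaction lacking E1, and keep PINK1 constant throughout.

3. Sample at the start and at several points across the hour. Stop the whole reaction in sample buffer so that uneven pellet recovery cannot imitate loss.

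4. Blot for Miro1, parkin and a matrix protein as a loading control. Divide each normalized Miro1 value by its starting value, and repeat with independent preparations.

5. Inspect the lane above Miro1 for a ladder or smear. Confirm that it contains ubiquitin by immunoprecipitating Miro1 from a parallel denatured sample and blotting for ubiquitin.

If the band fades with wild type but persists with C431A and without E1, attribute the change to parkin's ligase activity. Describe it as ubiquitination, since you have added no proteasomes and the missing Miro1 may simply have moved up the gel.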